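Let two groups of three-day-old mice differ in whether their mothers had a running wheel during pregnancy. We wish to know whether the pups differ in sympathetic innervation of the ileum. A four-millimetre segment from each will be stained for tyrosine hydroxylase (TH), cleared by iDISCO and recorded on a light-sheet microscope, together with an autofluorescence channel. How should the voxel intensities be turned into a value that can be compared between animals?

A whole-segment average risks crediting maternal exercise with a difference in which layers were measured. To see why, write it as

(wall signal + bundle signal + mucosa and contents signal) / total outlined volume.

Only the first term describes the wall. Incoming bundles fluoresce intensely, judging from images rather than a measured share of the signal. Moreover, cleared neonatal mouse ileum that looks whole can lack part of its outer coat, along with the myenteric plexus between the two muscle layers.

Let complete wall have signal S and volume V, and let the missing part account for s and v. The wall then reads (S − s)/(V − v). This falls below S/V if s/v exceeds S/V, and rises if s/v is smaller. Since the lost coat mixes bright axons with dim muscle, the direction is unsettled.

We therefore choose regions where s and v are zero and remove the other terms. Reconstruct every segment's surface in 3D from autofluorescence, locate exposed submucosal plexus, and retain only wall with both plexuses complete. Mask out bundles, mucosa and contents, then compare the groups on retained TH signal divided by retained volume.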